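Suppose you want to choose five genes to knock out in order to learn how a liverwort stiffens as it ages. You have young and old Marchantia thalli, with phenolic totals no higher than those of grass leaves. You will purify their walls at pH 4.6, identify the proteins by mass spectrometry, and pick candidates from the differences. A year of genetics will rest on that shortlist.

Most people would trust DTT to protect the sample, but old thalli can blacken regardless, even with modest phenolic totals. Oxidized phenolics stick to proteins, so a good candidate could drop off your list. Gel filtration won't clear the color afterwards.

So, before grinding, put 10 mM TCEP in with 20 mM DTT and the phenolic adsorbent PVPP, and reset the pH to 4.6. TCEP is a reductant that tolerates acid. The evidence is mainly paler extracts, so confirm sharp gel bands from your oldest plants before choosing any genes.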